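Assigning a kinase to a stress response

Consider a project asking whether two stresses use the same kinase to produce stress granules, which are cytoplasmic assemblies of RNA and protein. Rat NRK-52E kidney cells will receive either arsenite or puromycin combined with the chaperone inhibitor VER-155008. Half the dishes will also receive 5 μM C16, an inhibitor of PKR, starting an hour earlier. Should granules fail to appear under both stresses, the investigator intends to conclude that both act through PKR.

Shared sensitivity to a drug does not establish a shared kinase. In NRK-52E cells, 5 μM C16 blocks granules under both treatments, yet phosphorylation of eIF2α, the step through which PKR stalls translation, is not lowered. The drug also causes the nuclear proteins HuR and TIA-1 to accumulate in the cytoplasm.

For each stress, therefore, include vehicle, inhibitor, stress and inhibitor-plus-stress dishes at the intended doses and times. Above all, measure eIF2α phosphorylation in every group. Score granules by endogenous YB-1 staining, and calculate:

HuR ratio = mean nuclear intensity ÷ mean cytoplasmic intensity.

A ratio beneath that of the corresponding drug-free group indicates relocation.

When granules disappear despite sustained phosphorylation, reduced eIF2α signaling is not the explanation, with or without relocation. A lower concentration that still inhibits PKR, or genetic depletion, is the first thing to try, though success with either remains to be shown. When both readouts decline, confirm the target genetically. When granules form normally, continue with standard controls. Assign a stress to PKR only once depletion supports that assignment.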